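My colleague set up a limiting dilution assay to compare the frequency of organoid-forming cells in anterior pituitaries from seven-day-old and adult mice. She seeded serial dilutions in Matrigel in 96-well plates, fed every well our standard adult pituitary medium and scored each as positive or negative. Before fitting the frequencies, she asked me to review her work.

The pups' cells received a medium optimized for adults. That rich mixture suppresses neonatal outgrowth, so wells holding capable cells can score negative and the fitted frequencies will be misleadingly close. She should repeat the series, splitting each preparation from both ages between complete medium and supplemented base containing only RSPO1, EGF, p38 inhibitor and cholera toxin. The simpler medium should provide the main age comparison. Since support for it is limited, she should confirm that it raises the neonatal frequency while leaving the adult frequency intact.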